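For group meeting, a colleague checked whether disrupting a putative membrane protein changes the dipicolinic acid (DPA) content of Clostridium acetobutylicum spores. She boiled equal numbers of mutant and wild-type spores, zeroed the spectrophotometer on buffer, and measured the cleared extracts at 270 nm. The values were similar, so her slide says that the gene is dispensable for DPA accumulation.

The slide's conclusion is premature. Other compounds absorb at this wavelength, so even unheated spores that lack DPA can yield a high reading. She should divide every preparation in two, boil half for an hour, keep half at 37°C, and subtract the unboiled supernatant's A270 from the boiled one's. A shared control will not do, because background differs among preparations. She should then confirm DPA in both halves by terbium fluorescence (excitation 270 nm, emission 545 nm) against standards. Whether this species has such background is uncertain, and these measurements will tell her.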